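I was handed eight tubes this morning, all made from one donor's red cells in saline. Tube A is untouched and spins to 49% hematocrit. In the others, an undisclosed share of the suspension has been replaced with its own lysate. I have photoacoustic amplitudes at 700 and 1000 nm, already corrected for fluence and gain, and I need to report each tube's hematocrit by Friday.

My instinct says that equal hemoglobin means equal signal. But at this concentration, near-infrared apparent hemoglobin drops about 1% per percent lysed, so it follows the surviving cells.

I'll unmix each amplitude pair into deoxyhemoglobin and oxyhemoglobin, add them to get T, and call tube A's total T0. Intact hematocrit is then 49% × T/T0, and lysis is 1 − T/T0. A ratio of 0.80 would mean about 39% hematocrit.

This relation has had little validation and can exaggerate higher lysis, so I'll correct it against known mixtures and spin aliquots to check.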